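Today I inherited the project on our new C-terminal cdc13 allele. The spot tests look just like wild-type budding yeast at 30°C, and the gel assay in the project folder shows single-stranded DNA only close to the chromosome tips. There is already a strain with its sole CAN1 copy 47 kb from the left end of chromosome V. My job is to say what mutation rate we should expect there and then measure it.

Can I call 47 kb safely out of range? Neither observation allows that. Spots reflect the majority, and a bulk gel can miss rare long tracts. If just 1% of surviving divisions left CAN1 single-stranded and 300 times as mutable, the rate would rise by a factor of 1 + 0.01 × 299, or about four.

Fourfold is also the sensible starting guess at this distance. Exposure can continue beyond 70 kb, with rates returning to baseline around 90 kb. That profile has only one allele on one arm behind it, so I should map ours.

I will add strains with the single reporter near 30, 70 and 100 kb, each with a wild-type partner. Stocks stay at 23°C. I will grow at least twelve cultures apiece at 30°C, more for the 70 kb site, and select on canavanine at 23°C. From mutant frequency f and final cell number N, I will solve μ = f/ln(Nμ) and compare medians with 95% confidence intervals. If long resection is responsible, I should see Ddc1 foci in some cells and lose the excess on deleting REV3.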